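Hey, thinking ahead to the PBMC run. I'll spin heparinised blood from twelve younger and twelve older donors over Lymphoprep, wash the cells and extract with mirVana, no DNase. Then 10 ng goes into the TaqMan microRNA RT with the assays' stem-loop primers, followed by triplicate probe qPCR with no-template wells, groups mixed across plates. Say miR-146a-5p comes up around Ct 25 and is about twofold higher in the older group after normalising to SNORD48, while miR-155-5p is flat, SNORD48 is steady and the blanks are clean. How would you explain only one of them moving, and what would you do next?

Skipping DNase catches the eye, because no-template wells cannot reveal genomic DNA. However, the microRNA assays depend on a sequence added by the stem-loop primer at the mature RNA's 3′ end, so genomic DNA is a very poor template. SNORD48 RNA also vastly outnumbers its gene copies. With a steady reference, a Ct of 25 and groups mixed across plates, I would take the twofold difference as real, assuming the donor spread supports it.

The two microRNAs need not move together. Both respond to NF-κB, but they come from separate genes with different regulation. miR-146a is a feedback brake acting on IRAK1 and TRAF6 and could stay elevated with chronic, low-grade inflammation, whereas miR-155 is more closely tied to acute activation. An age-related shift in cell subsets could also raise one alone.

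Next, I would confirm it in independent donors and measure it in sorted monocytes and naive and memory T cells, to separate composition from a change per cell. Adding IRAK1 and TRAF6 protein and plasma IL-6 would test the inflammatory explanation.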